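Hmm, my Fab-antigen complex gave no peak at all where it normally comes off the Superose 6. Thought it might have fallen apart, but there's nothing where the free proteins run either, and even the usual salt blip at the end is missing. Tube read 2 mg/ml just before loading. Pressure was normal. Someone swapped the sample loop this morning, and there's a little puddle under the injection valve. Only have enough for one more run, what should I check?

Your sample most likely leaked out at the swapped loop and never reached the column. The missing salt blip fits that, and pressure can look normal because the loop is bypassed outside the injection step.

1. Save the puddle and any injection waste before cleaning up. A gel could confirm where the protein went.
2. Check that the loop is on the correct ports and is the right volume. Reseat both ends with the tubing pushed fully home, and replace any damaged ferrules.
3. Dry everything and push buffer through in the load position. It should emerge only at the waste line. Then switch to inject with the pump running and hold tissue under each fitting, since some leaks only appear under pressure. If it still drips, check the fill port and refit the old loop.
4. Confirm that the method switches to inject and empties the loop with at least three loop volumes.
5. Run BSA with a little extra salt using the same method. Normal UV and conductivity peaks clear you to go. If they are missing and nothing leaks, suspect the valve and use another system.

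For the real run, spin the sample, fill no more than half the loop, and leave the syringe in place until injection so it can't siphon out. Collect fractions throughout.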